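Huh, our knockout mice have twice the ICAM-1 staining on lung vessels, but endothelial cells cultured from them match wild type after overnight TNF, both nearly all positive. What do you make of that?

My bet is that overnight TNF has pushed both cultures to their ceiling. The lungs may be showing higher basal expression or greater sensitivity to weak stimulation, and you'd miss either at saturation. Percent positive also can't reveal a twofold difference once nearly every cell is positive, so first compare median intensity in your existing data.

Then run untreated cells alongside 0.01, 0.1, 1 and 10 ng/ml TNF, at four to six hours and overnight, from at least three mice per genotype. Use matched early passages, since endothelial cells drift in culture. A higher baseline or a response at lower doses would point to an intrinsic difference.

If the curves overlap, the next likeliest explanation is something the mouse supplies, such as cytokines from knockout leukocytes or altered flow. Look for lung inflammation and try plasma from each genotype on wild-type cells. Bone marrow chimeras or an endothelial-specific knockout would be the firmer test.

Before committing to more mice, confirm that the increase is per cell, as denser vessels or neighbouring alveolar epithelium, which is rich in ICAM-1, can inflate staining. Flow cytometry on fresh lung digests, gated on CD31-positive, CD45-negative cells, will settle that.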